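When is metal inside a peptide aggregate actually bound to the peptide? Element-sensitive X-ray scattering counts it regardless. Aggregates grown in excess lanthanide salt can thus yield greatly inflated binding ratios, probably because salt accumulates within them. Subtracting a matched salt solution does not help. In general, a blank lacking the specimen cannot remove a background that travels with the specimen.

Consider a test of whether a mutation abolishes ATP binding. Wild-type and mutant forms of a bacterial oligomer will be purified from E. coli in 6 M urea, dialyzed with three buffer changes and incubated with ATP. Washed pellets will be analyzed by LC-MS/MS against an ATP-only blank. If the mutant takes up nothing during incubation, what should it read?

The assay measures content and interprets it as uptake, so any other content becomes false uptake. The pellet corresponds to the aggregate, the ATP blank to the salt solution, and previously trapped nucleotide to the accumulated salt. The mutant may therefore read above zero, and a complete defect be classed as partial.

The analogy cannot tell us whether anything survives purification. As it happens, ATP and ADP can withstand both 6 M urea and extensive dialysis, probably originating in the host. Evidence is limited to traces in one protein, so each preparation needs its own baseline.

Incubate a portion of each protein without ATP, pellet and extract it identically, and subtract a buffer blank. Suppose that the treated mutant gives 0.02 ATP per monomer and its untreated portion also gives 0.02. Its net gain is zero, although the ATP-only blank would have suggested binding. Report total, baseline and net gain for both proteins.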